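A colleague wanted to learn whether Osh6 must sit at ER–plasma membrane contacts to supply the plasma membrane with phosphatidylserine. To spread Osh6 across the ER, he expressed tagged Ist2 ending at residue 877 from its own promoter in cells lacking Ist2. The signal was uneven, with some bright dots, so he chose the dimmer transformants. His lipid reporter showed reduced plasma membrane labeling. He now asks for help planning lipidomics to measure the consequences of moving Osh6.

The lipidomics should wait, because Osh6 has not been shown to move to the general ER. Without its plasma membrane anchor, Ist2 can mislocalize and appear to aggregate, apparently because its long linker needs both ends attached. The reporter change could simply reflect lost functional Ist2. Dimmer transformants are no dependable remedy, and a substitute plasma membrane anchor would restore the tethering he wants to remove.

I recommend grafting residues 704–761, the Osh6-binding region, onto a well-behaved ER resident, with roughly 25–40 spacer residues on the ER side. This design is untested, so he should pilot several versions and keep the truncation only for comparison.

He should image each in ist2Δ cells beside full-length Ist2 and an ER marker, requiring a nuclear ring without recurring stray puncta. Next he should confirm Osh6 recruitment against a binding-site mutant. The reporter, growth of ist2Δ psd1Δ cells without ethanolamine, and lipidomics then become interpretable. Aggregation is inferred only from microscopy, and other labs' experience is mixed, so his own images must decide.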